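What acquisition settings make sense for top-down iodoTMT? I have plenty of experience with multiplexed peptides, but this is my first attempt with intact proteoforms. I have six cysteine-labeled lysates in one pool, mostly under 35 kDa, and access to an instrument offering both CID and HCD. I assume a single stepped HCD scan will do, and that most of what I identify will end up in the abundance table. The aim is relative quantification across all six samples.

Give each precursor an 80% HCD scan for reporter ions and a separate 25% CID scan for sequence ions, both as normalized energies.

Your assumption comes from peptides, where one scan serves both purposes. For an intact proteoform, the energy that frees reporters efficiently also destroys informative fragments. Stepping through 30/40/50% stays on the gentle side, so expect a full reporter set for only about one in four cysteine-containing hits. Neither confident scores nor accurate ratios will reveal this, because they say nothing about missing values. A dedicated reporter scan brings you to about three in five. You will identify nearly a third fewer proteoforms and still quantify close to twice as many.

Set expectations with this formula:

Number quantified = number identified × share with cysteine × share of those with six reporters.

In bacterial samples the cysteine share is around 0.4, so even the better method may put just a quarter to a third of your hits in the table.

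For acquisition, begin with a 2 m/z isolation width, which balances signal against interference. Use FAIMS with several compensation voltages if you have it, because it substantially raises yield and eases ratio compression. Smaller proteoforms come through at the more negative settings.

For processing, add together reporters from every scan with the same deconvolved precursor mass, within 10 ppm and 30 seconds, whether or not it was identified. FLASHDeconv handles this. Then discard entries missing a channel or lacking cysteine. The latter cannot carry the tag, so their reporters probably belong to a co-isolated neighbor. Fractionating after pooling adds depth, at a steep price in machine time.

The evidence is mostly bacterial and from a single Tribrid, and the rates may differ for amine labels. Measure your own completeness in a trial injection and update the formula. Also check compression by spiking a proteome with known channel ratios into a different, uniformly labeled one.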